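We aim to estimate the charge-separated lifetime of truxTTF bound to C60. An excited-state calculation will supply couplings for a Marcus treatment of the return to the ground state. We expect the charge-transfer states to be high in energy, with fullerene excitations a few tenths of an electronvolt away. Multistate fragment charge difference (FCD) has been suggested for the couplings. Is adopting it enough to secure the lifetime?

The nearby fullerene excitations are the warning sign. Amid such crowding, two-state FCD can give recombination couplings up to about a hundredfold above multistate values, as in a donor–buckybowl complex, making predicted lifetimes thousands of times shorter. Other groups' results are mixed, and the multistate answer need not be the truer one. We will therefore compare two-state FCD, multistate FCD spanning the ground and all low-lying excited states, and a slightly enlarged set. If they diverge, we will adopt the multistate lifetime as our working estimate and tabulate all three.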